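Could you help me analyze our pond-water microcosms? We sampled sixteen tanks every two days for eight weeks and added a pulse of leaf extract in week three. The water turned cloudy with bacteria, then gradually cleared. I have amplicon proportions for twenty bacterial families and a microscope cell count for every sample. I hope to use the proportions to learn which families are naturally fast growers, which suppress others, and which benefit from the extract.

Start with the microscope counts, because the bloom may put your first question out of reach.

The natural choice is a Lotka-Volterra regression on log-ratios, which assumes an unchanging total. When totals fluctuate strongly, its growth rates can disagree completely with those fitted to absolute abundances. This is surprising, as the total multiplies only the interaction term. Even so, interactions tend to be moderately well preserved, and responses to a perturbation are preserved best.

1. Calculate N = count/mean count, pooling all tanks and dates. If the variance of N is about 1 or more, do not name fast growers from the relative fit. If it is far smaller, reasonable agreement is likely. This is your most consequential decision.
2. Replace each proportion with (p + 0.001)/1.02, which handles zeros for twenty families. Multiply these values by N for absolute abundances.
3. Pick as denominator the family that is never absent and whose Δlog p/Δt varies least. When reporting extract effects, subtract the coefficient of whichever family was steadiest through the pulse.
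4. Fit two regressions, with intercepts representing growth. One predicts log-ratio change per day from the preceding proportions and extract input. The other predicts log-abundance change per day from the preceding abundances and extract input. Choose ridge, as elastic net could zero different coefficients in each. Hold out complete tanks to tune separate growth, interaction and extract penalties.
5. Subtract the denominator family's parameters from the absolute results. Correlate the two fits within each of the three classes.
6. Test whether forecasts for withheld tanks beat carrying the starting composition forward. They may do so even when growth agreement is poor.

This guidance comes from a little mouse gut data, and much higher variances are unexplored, so let step 5 show whether it transfers to your tanks. Agreement there demonstrates consistency only. Also be cautious about the signs of small effects, which depend on the denominator, and remember that log-ratios cannot capture a family truly arriving or dying out.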